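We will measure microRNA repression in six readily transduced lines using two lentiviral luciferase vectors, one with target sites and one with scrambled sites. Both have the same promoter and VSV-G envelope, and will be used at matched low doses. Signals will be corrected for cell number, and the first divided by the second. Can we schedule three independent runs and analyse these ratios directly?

Different growth rates might trouble a reader, but cell number is already accounted for. I looked harder at the control, because a baseline with its own response distorts whatever is measured against it. The shaded side of an irradiated mouse ear, for instance, loses dermal pigment and so exaggerates the exposed side's gain. In envelope screens, a line can similarly resist VSV-G, probably at entry, yet admit the test glycoprotein, which inflates its normalised score.

That distortion needs numerator and denominator to enter by different routes. Here both vectors wear VSV-G. A line admitting half as many control particles also admits half as many sensor particles, and the factor cancels. I support the schedule as written. Run each vector pair side by side, subtract background, and compare lines using one log ratio per independent run.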